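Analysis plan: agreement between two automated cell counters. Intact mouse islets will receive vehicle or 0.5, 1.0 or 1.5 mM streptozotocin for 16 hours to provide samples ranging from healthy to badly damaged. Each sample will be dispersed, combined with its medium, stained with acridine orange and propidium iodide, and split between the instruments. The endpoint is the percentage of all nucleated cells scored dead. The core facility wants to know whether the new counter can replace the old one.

Streptozotocin's selectivity matters when death is attributed to beta cells, because it is selective near 1 mM but kills nearly all islet cells at 1.5 mM. Here both instruments score total death in the same suspension, so the identity of the dead cells does not enter the conclusion. No cell-type marker is needed.

We will plot each paired difference against the pair's mean and report bias and 95% limits of agreement, accounting for samples sharing an isolation. All doses will be retained. The new counter passes if those limits fall within the facility's prespecified tolerance.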